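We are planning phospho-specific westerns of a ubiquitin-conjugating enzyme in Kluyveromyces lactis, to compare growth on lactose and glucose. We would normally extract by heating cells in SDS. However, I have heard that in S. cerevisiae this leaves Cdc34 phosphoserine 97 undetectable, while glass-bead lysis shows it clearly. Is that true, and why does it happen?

Yes. That signal is missing from hot SDS extracts despite fluoride and EDTA, and present in bead lysates without enrichment.

To produce a band, a phosphorylated molecule must leave the cell, escape phosphatases and remain recognizable through handling. Call the fractions passing these successive hurdles r, p and h. For equal starting material on one blot,

SDS signal / bead signal = (r × p × h) for SDS / (r × p × h) for beads.

The blot reports only the product, so it cannot tell us which term falls: heating in SDS might spoil the signal, the phosphorylated pool might stay behind without beads, or phosphatases might get time to act.

Fortunately, the product is all you need for choosing a preparation, and you should measure it for your K. lactis site, which may behave differently. Process half a culture in hot SDS and half by cold bead beating with inhibitors, loading the latter unheated. Probe equal protein for the phosphosite and total enzyme, and confirm specificity. Adopt beads if their band is stronger, and retain hot SDS if it gives a band at least as good.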